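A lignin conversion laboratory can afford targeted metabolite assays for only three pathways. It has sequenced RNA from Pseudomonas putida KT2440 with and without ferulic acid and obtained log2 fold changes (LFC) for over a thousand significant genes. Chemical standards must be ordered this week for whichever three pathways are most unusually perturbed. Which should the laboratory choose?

Every measured fold change combines the treatment's push with how readily that gene moves under any condition, its transcriptional plasticity (TP). A shopping list based on raw LFC therefore leans toward perennial responders and may omit disturbed core metabolism.

Suppose |LFC| = h(TP) × u, where h is the expected size and u the unusual part. Then log10(u) is what remains after regressing log10|LFC| on log10(TP).

Obtain TP from several hundred diverse, filtered, normalized P. putida transcriptomes. Fit the standard deviation of log2(RPKM + 1) to its mean using degree-1 LOESS with span 0.7, and add the average prediction to each residual.

After confirming that |LFC| grows with TP, perform the log-log regression on significant genes with span 0.5, separately by sign. Its residual e and mean prediction m give sign(LFC) × (10^e + 10^m), whose magnitude should be uncorrelated with TP.

Run enrichment on that score and shortlist the strongest assayable pathways at adjusted P < 0.1, viewing LFC and Wald results alongside. Evidence that this predicts metabolite changes is thin, so treat the three assays as the test.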